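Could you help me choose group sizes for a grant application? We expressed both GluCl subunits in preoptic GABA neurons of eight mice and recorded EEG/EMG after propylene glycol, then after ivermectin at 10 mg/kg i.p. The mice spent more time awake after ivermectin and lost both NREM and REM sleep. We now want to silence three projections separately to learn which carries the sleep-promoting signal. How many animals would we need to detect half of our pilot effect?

Repeat the pilot at a validated dose before calculating any group sizes. Ivermectin at 10 mg/kg can increase wakefulness and reduce NREM and REM sleep without a functional channel. Your result matches that pattern, so it supports no conclusion about these neurons yet.

Prepare mice with identical surgery but only the β subunit. Record a 24-hour baseline and at least 48 hours after 5 mg/kg, and require confidence intervals that exclude shifts as large as the projection effects you seek. That dose can silence cells while sparing control sleep, whereas 2.5 mg/kg may do nothing. The evidence for this window is thin, so confirm silencing in two-subunit mice on day two.

Next, give both groups vehicle and then ivermectin at the same circadian time. Record for four days, separating each light and dark phase. Subtract the controls' ivermectin-minus-vehicle change from that of the two-subunit mice, and test the group × treatment interaction.

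If an effect remains, base your power calculation on half of it and the variance of the within-mouse changes. Budget for β-only controls too.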